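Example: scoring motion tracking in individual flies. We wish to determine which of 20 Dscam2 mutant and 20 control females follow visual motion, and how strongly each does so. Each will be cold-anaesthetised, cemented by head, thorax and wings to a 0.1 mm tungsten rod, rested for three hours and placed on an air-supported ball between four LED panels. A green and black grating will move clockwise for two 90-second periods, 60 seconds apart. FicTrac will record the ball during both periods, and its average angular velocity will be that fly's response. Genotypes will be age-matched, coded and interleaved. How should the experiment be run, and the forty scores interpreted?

Each score is the sum of motion-driven turning and whatever turning that fly would show anyway. As rough estimates, an optomotor response is tens of degrees per second, sometimes over a hundred. A slightly skewed tether, uneven airflow or the fly's own handedness can produce a steady bias of perhaps 10 to 30 degrees per second. These ranges overlap, especially for a weakly responding mutant. A score of +20 could be a nonresponder with a clockwise bias, while zero could be a true +20 response opposed by an equal bias.

Averaging for 180 seconds reduces second-to-second fluctuations roughly tenfold but leaves steady bias untouched, and the second clockwise period simply repeats it. Across 20 flies, random biases with a spread of 20 degrees per second shrink to about 4.5 in the mean, so a large genotype difference could still emerge. Individual scores get no such benefit.

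Timing matters less. Three hours is ample for recovery from brief chilling, although adaptation and pauses during a 90-second period can dilute the average. A fly that stops walking scores zero whatever it sees, so forward speed should be checked.

As planned, the forty scores cannot establish which flies follow motion or how strongly. Each fly should receive both clockwise and anticlockwise motion on the same mounting, for example nine 10-second trials per direction in balanced order, with recording continued during stationary-grating intervals. With turning signed clockwise-positive for the fly, half the clockwise-minus-anticlockwise difference is its motion response, and half the sum is its bias. Thus +50 and −10 indicate a response of 30 and a bias of 20, whereas +20 and +20 indicate no tracking. A walking fly follows motion if its response is reliably positive across trials, and turns against it if reliably negative. Genotypes should be compared on these corrected scores.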